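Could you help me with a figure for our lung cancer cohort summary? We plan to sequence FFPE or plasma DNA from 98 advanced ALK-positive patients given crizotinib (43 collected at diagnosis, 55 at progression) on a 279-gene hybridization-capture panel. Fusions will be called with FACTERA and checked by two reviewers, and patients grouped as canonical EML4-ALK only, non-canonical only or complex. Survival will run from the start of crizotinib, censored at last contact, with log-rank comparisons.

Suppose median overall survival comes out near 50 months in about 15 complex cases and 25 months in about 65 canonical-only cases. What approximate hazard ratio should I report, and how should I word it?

With roughly constant hazards, the hazard ratio is the inverse ratio of the medians, 25/50, or 0.5. The corresponding death rates are about 1.4% and 2.8% per month.

Pooling the sampling times could distort this if crizotinib changed the fusion groups. However, the driver fusion and its reciprocal products generally arise early and persist, while resistance mostly involves kinase mutations, amplification or bypass signalling. Plasma may miss a second junction, but moving a few complex cases among 65 canonical ones would barely shift the comparison. Creating a twofold difference would require substantial reclassification linked to prognosis, which is unlikely.

Patients sampled at progression also had to survive until then, roughly 10 months. Even if every complex case came from that set, against about half of canonical cases, the extra guaranteed time would average roughly five months, compared with a 25-month gap. Delayed entry at the sampling date would check this.

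The tighter limit is the number of deaths. Assuming roughly 8 and 45, the standard error of the log hazard ratio is about 0.38, giving a rough 95% interval of 0.24 to 1.1.

The figure is therefore about 0.5, with the final estimate and interval taken from a Cox fit, and significance may be borderline. Suitable wording is: "Complex ALK fusions were associated with longer overall survival from crizotinib initiation than canonical EML4-ALK alone (median about 50 versus 25 months; hazard ratio approximately 0.5), although the estimate rests on only about 15 complex cases."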